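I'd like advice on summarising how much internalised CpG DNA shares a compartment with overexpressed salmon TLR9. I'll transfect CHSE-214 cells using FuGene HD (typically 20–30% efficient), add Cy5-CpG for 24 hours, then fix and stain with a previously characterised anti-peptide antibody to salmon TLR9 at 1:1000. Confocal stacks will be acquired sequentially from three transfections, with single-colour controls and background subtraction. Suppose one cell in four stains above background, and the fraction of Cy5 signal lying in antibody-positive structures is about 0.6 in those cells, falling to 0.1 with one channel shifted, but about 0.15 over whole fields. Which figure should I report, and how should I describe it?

The natural figure is 0.6, since only expressing cells can show overlap with the introduced receptor. It would mislead if the antibody were mainly marking other cellular proteins, but those should also appear in the untransfected neighbours. Instead, three cells in four remain at background, and the stained quarter matches your transfection efficiency. The whole-field value is simply dilution by cells that take up CpG without expressing the construct: a quarter of 0.6 is 0.15.

So report 0.6 as the Manders fraction of Cy5-CpG signal within TLR9-positive structures in expressing cells, alongside the shifted value of 0.1 and the spread across your three transfections. It describes shared compartments at confocal resolution.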